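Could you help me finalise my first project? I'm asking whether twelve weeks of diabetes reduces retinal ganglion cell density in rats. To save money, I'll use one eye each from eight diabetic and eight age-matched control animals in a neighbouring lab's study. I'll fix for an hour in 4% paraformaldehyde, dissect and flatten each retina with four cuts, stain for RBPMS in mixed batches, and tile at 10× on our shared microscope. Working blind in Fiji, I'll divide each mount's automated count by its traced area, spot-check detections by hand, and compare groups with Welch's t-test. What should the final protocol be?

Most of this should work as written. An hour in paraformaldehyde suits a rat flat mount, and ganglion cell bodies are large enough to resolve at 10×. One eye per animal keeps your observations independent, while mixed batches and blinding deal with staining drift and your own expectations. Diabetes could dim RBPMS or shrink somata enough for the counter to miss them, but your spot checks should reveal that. Will every mount contain the same parts of the retina, though? Dissection can remove a variable strip from the edge, and ganglion cells are much sparser there than centrally. A mount that loses its rim therefore looks denser. For example, losing a tenth of the area at a third of the mean density raises the result by about 7%. If diabetic tissue tears more easily, which is possible but uncertain, that could conceal real cell loss. Total counts would not solve this, since they fall whenever tissue is missing.

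Keep your fixation, staining and imaging, and change the region you measure. While still blind, locate each optic disc and find the largest radius around it that is preserved in all sixteen mounts. Divide the cells inside that circle by the tissue area inside it, excluding the relief cuts, and apply Welch's test to one value per rat. Report whole-mount density and area alongside, so unequal coverage is visible, and limit your conclusion to the region you compared.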